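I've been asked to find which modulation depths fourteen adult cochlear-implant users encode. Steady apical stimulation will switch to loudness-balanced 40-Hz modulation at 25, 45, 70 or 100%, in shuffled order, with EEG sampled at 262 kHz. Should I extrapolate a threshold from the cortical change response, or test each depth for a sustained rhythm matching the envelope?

Most people would worry about fatigue penalising the last depth tested, but shuffling spreads that evenly. I'm more concerned that the first option needs a separate reaction on top of encoding. Whenever detection takes something extra, real activity can slip past. T cells can recognise healthy cells and release granules without making the cytokine TNFα, probably because cytokine takes more stimulation.

My equivalent of TNFα is the change response, though its reason for failing is unknown. It usually disappears short of full depth even when modulation is encoded, so extrapolation would give inflated thresholds or none.

I'll take the 40-Hz steady-state response from the modulated segments, about 200 per depth. To keep implant artifact from passing as that rhythm, I'll interpolate across pulses in the opposite mastoid channel, then check everyone at 34, 37, 40 and 43 Hz. The phase slope must imply 30–50 ms. Anyone near zero is unmeasurable, and for those who pass, the shallowest significant depth sets a ceiling on threshold.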